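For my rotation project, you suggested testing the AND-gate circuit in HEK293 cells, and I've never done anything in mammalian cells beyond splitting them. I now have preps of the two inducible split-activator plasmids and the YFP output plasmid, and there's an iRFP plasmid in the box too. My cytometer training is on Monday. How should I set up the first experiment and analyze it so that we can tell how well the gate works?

Test all four input states (neither inducer, A, B and both), using iRFP as the transfection marker, provided it is constitutively expressed. Even with premixed DNA, some iRFP-positive cells won't express all three circuit plasmids, so a working gate can look weak.

1. Seed about 100,000 cells per well in 24-well plates, aiming for 70% confluence the next day.
2. Transfect 500 ng per well, initially 125 ng of each plasmid, following your lab's reagent protocol. Use one master mix for all four states, in triplicate.
3. Include untransfected cells, iRFP alone, constitutive YFP alone (borrow a plasmid) and reporter plus iRFP without activators. Equalize DNA with empty vector.
4. Add inducers the next morning at the lab's usual saturating doses, matching solvent across wells.
5. After another 24 to 48 hours, trypsinize, resuspend in PBS with 2% serum and filter. Collect at least 10,000 iRFP-positive cells per well.
6. Compensate with the single-color controls and gate on cells, singlets and iRFP. Take mean YFP and percent YFP-positive, since a median can miss a responding minority.

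Report both for all four states, and the ratio of the both-inducer mean to the highest off state. Tenfold would be an encouraging start. Also plot YFP against iRFP, since leak often appears at high plasmid doses. If it leaks, reduce activator DNA. Repeat on three separate days.

If many cells stay dark, check co-expression, which varies with cells and protocol, by cotransfecting four constitutive colors with single-color and minus-one controls. If it's low, give each circuit plasmid its own constitutive color and gate on all three, or combine plasmids.

On Monday, confirm that the cytometer detects your iRFP variant, and bring spare transfected cells if you can.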